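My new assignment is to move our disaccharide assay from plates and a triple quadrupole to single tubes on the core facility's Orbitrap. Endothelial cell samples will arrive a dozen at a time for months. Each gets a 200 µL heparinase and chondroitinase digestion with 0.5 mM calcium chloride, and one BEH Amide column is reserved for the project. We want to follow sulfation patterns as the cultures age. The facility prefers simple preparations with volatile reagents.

Accurate mass cannot distinguish isomers, so I still depend on the column, and small batches still add up to many injections. A heat-only finish would please the facility, but BEH Amide is said to lose resolving power rapidly on calcium-bearing digests lacking EDTA.

I will therefore pipette 5.1 µL of 100 mM EDTA into every tube, standards and blanks included, for 2.5 mM. That should comfortably exceed calcium and magnesium, though I will check the cells' contribution. It goes in when incubation ends, since the enzymes use calcium. Then I can heat for 10 minutes at 95 °C, spin, ultrafilter and dilute 1:1 with acetonitrile.

For spin filters I want 30 kDa regenerated cellulose, given that polyethersulfone and polypropylene plates can bleed polymers. I will scan a solvent rinse for a 44 Da ladder.

The facility will ask about suppression. I can measure that with and without EDTA on a spare column, and divert its window to waste if necessary. Since the protective effect is anecdotal, each batch will also include a pool for tracking isomer separation.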